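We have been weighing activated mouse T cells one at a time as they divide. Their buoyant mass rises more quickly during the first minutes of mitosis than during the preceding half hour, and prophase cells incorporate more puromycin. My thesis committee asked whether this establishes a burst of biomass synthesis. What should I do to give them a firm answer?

Buoyant mass traces record everything that adds weight relative to the medium, including solutes entering as mitotic cells swell. Your burst could arise that way despite higher puromycin incorporation. Repeat the weighing alongside vehicle controls with swelling blocked by EIPA, initially 10 µM, verifying volume suppression and normal G2 growth. Then confirm that the drug leaves translation unchanged, because otherwise the comparison is ambiguous. With translation intact, a vanished burst points to swelling, while a persistent one supports synthesis. Evidence across cell types is sparse, so those checks matter in T cells.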